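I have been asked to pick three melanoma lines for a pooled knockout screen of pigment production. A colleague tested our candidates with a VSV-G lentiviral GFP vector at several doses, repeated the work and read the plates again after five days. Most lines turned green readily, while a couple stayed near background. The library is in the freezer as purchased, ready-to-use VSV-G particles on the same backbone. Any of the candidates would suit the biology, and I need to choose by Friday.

I should drop the poorly transduced lines and choose three that took up the pilot vector well.

Excluding lines on a VSV-G result causes trouble when that result stands in for other envelopes. A line can resist VSV-G entry while admitting the same core through a different glycoprotein, so an envelope survey would lose real positives. Here, however, the library itself carries VSV-G. The pilot measured the very delivery route I will use, and a failure at entry or at any later step would hurt library coverage equally. The repeats and late reading also make a handling slip or delayed expression unlikely.

I will therefore proceed normally. I will shortlist by transduction and growth, titrate a library aliquot on each chosen line, and aim for roughly 30% transduction so that most transduced cells receive one guide. Then I will scale cell numbers to the coverage we need. Testing extra envelopes would not change this choice. My record for the rejected lines will say "poorly transduced by this vector".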